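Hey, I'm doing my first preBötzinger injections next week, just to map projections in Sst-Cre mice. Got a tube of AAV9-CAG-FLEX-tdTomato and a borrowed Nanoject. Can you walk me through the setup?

I'd start with one unilateral injection of 20 to 30 nl at about 1 to 2 × 10^12 vg/ml, usually a tenfold dilution of stock in cold sterile PBS. Concentrated AAV in the ventrolateral medulla can cause sudden toxicity two to three weeks later, even after a good recovery. The cause and safe limit are uncertain, so check weight, breathing and activity daily until perfusion. Neighboring neurons also express Sst, so small volumes matter. Practice with fluorescent beads first, and include a Cre-negative littermate to check for leak.

Check which Nanoject you have, since the II delivers fixed boluses and the III has programmable rates. Pull the matching glass, trim to a 20 to 30 µm tip, and backfill completely with mineral oil. Mount it, expel some oil, and draw up virus from Parafilm. Bubbles and badly seated seals cause most failures, so confirm that a droplet emerges before and after injecting.

Under isoflurane, with warming and your approved analgesia, level bregma and lambda. Adult starting coordinates are about 6.8 mm behind bregma, 1.25 mm lateral and 4.7 to 5.0 mm below the brain surface. Adjust these from your bead injections, aiming just ventral to the semicompact nucleus ambiguus. Deliver 2 to 5 nl pulses over five minutes while watching breathing, wait ten minutes, and withdraw slowly.

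Perfuse at three to four weeks and cut 40 µm sections. Stain for ChAT and NK1R to confirm the site, and use anti-RFP for fine axons. AAV9 can travel retrogradely, so look for distant labeled cell bodies before attributing every fiber to the preBötzinger complex.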